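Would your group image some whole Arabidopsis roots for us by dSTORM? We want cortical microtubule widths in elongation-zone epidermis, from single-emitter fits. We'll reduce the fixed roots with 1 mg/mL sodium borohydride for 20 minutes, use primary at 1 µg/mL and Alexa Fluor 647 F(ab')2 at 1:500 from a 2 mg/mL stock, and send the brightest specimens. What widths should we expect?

Most people would worry about autofluorescence, but your borohydride step already reduces that.

What catches my eye is that you're aiming for brightness in a measurement built from single molecules. A molecule's position is only as certain as its contrast with the surroundings allows, and two emitting together get assigned one false position. Beyond a certain point, more label makes the picture worse.

Your dilution gives 4 µg/mL. Because the wall limits TIRF, we'll excite that dye well outside the focal plane, and some of it is always on, crowding the blinks along bundles. I'd expect inflated widths, possibly with no traceable filaments, and your brightest roots could be the worst. Not all labs find this, so let's check directly.

Please keep the primary as it is, but cut the secondary a hundredfold to 1:50,000, which is 0.04 µg/mL, for three hours at 37°C. Wash and postfix. Send roots at 0.02, 0.1 and 0.4 µg/mL too, even if they look faint. We'll use whichever gives the finest precision without gaps along the filaments. Single antibody-coated microtubules should then measure 50-60 nm across.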